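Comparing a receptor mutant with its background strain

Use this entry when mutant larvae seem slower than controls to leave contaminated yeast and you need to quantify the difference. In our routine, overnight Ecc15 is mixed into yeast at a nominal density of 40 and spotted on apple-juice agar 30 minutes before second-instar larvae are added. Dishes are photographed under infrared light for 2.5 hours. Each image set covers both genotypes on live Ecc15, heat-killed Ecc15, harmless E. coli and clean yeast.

A failure to leave can be caused by the dish when patches lie on plain agar or agarose, where stationary-phase Ecc15 apparently cannot resume the metabolism that makes it repellent. These patches rest on apple-juice agar, a nutrient substrate that supports the response. Keep the routine and make the ordinary genotype comparison.

1. Code the image files before scoring them. Larvae at the patch edge require judgment, and knowing the genotype can bias it.

2. Record the starting number on each dish, which should be at least 40. With small groups, a few wanderers shift the fraction considerably.

3. At each time, divide the number off the food by the starting number. Use one boundary rule throughout so that dishes are comparable.

4. Inspect the three control foods. Both genotypes should stay on them, and a line that also leaves these foods is not responding specifically to live Ecc15.

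5. Plot the full time course on live bacteria. Expect most background larvae to be out by the end. The curves show whether the mutant starts late and catches up or stays behind throughout.

6. Average triplicate dishes within each of three independent experiments. Larvae sharing a patch are not independent replicates.

7. Subtract the mutant's fraction from the background strain's at 2.5 hours within each experiment, and report the mean difference with its confidence interval. Pairing by experiment allows for variation between cultures.

8. Check that the mutant crawls normally, because a motor defect would also delay departure. Use a rescue or a second allele to tie any effect to the gene.

9. If the difference holds, report reduced or delayed avoidance, as the curves indicate. State the medium, dose and observation period, because the conclusion covers those conditions.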